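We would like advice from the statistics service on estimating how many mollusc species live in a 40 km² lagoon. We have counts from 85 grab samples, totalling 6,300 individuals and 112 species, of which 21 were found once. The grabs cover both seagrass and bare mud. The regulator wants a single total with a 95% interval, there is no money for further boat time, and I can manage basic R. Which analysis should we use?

Use Chao2, which estimates the total from the number of grabs each species occurs in. It suits molluscs better than the individual-based Chao1 because they tend to be clumped, and it needs no more sampling.

Arrange your data as a matrix called x, with species in rows and all 85 grabs in columns. Install and load the iNEXT package, then run ChaoRichness(c(85, rowSums(x > 0)), datatype = "incidence_freq"). This gives the estimate and an asymmetric 95% interval. It uses species found in exactly one or two grabs, so your 21 singletons alone don't determine the answer. Check those rare identifications first, and exclude empty shells if the question concerns living species.

Pool the habitats, provided both were reasonably sampled. Run each separately as a check on where species are being missed, but don't add the totals, as shared species would count twice. If very few species occur in exactly two grabs, Chao2 becomes unstable, and the first-order jackknife from specpool in vegan is steadier (it needs grabs in rows).

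Tell the regulator, "We recorded 112 species and estimate at least X (95% interval Y to Z) in the lagoon's seagrass and mud." The "at least" matters because Chao2 estimates a lower bound, and its interval cannot account for species that grabs don't catch, such as deep burrowers or those on rocks.

If they won't accept a minimum, a logseries projection to 40 km² gives a total, but assumes that model holds across the lagoon, which your grabs can't confirm. Its interval must be calculated from your counts and the sampled and total areas, because Fisher's species-count variance ignores how little was sampled and gives margins that are too narrow.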